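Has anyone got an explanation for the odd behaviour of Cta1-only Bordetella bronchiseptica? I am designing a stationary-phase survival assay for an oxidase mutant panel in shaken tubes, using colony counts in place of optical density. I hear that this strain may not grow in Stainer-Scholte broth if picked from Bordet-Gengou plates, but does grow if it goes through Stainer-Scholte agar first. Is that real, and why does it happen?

Yes, it is real. Direct transfer can give no growth, while colonies from Stainer-Scholte agar yield cultures that, once going, roughly match the wild-type rate with shaking in air.

I can offer only candidates for the cause. Losing the other oxidases could change gene expression in a way that makes the previous medium matter. Or perhaps the little colonies on Bordet-Gengou just deliver too few living cells. A suppressor mutation is the tempting answer, but probably the wrong one.

Counting colonies does not avoid the problem, which arises before you measure anything. A tube that never grew has never reached stationary phase, and its low counts could be mistaken for poor survival. The strain can also remain slow on Bordet-Gengou after growing well in liquid, so counting at 48 hours risks scoring late colonies as dead cells.

Give both the revival plates and the counting plates at least 72 hours at 37°C. Restreak the whole panel on Stainer-Scholte agar, inoculate supplemented broth from there, and start the survival clock only after counts have risen and levelled off.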